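What happens when two kinds of cell wear the same badge? Neuroscientists use the marker NG2 to count dividing precursors of the cells that insulate nerves. But the brain's immune cells can display it when they divide, and radiation makes more of them divide, so the precursors' response looks larger than it is.

Cell sorting has a similar trap. A surface profile that picks out glial progenitors in spinal cord collects mainly neurons in embryonic rat dorsal forebrain, and stricter sorting cannot help, since both match it. Each rule fails on meeting a population it was never designed to distinguish.

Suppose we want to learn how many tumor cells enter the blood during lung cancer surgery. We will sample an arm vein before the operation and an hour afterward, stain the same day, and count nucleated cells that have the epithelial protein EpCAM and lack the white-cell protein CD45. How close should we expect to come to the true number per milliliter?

The badge here is CD45, and tumor cells are its unexpected wearers, like the immune cells and neurons above. Since this badge gets a cell thrown out, expect an undercount, which could make surgery seem to release fewer cells than it does.

Some circulating tumor cells carry CD45, possibly acquired from tiny vesicles shed by white cells. They may make up a fifth or more, but estimates vary too widely for a correction factor. To recover some, identify white cells with pooled antibodies to CD3, CD14, CD16, CD19, CD20 and CD56, and count the remaining EpCAM-positive cells with and without CD45. Other tumor cells wear CD3, CD14 or CD16 as well. Save events positive for both the pool and EpCAM, and judge them by microscopy and, ideally, chromosome gains and losses.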